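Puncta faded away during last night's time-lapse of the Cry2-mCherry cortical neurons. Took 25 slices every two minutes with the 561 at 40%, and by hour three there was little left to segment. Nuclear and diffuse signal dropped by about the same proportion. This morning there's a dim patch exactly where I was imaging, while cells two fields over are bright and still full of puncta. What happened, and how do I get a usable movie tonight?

You photobleached the mCherry. The dim patch and proportional signal loss both point to those roughly 2,250 exposures.

Tonight, use a fresh field and start at 5 to 10% power, with 7 to 9 slices every five minutes. At the same exposure time, that cuts the dose at least 25-fold. Recover signal with 2×2 binning or a wider pinhole, use hardware autofocus, and keep any blue activation unchanged.

First, run the whole night's number of stacks back to back on a spare field, aiming for under 10 to 15% loss. If it still fades, try ten-minute intervals or a spinning disk. Bleach correction can handle mild fading but won't recover lost puncta.

Finish by imaging an untouched field to check that puncta and neurite health match.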